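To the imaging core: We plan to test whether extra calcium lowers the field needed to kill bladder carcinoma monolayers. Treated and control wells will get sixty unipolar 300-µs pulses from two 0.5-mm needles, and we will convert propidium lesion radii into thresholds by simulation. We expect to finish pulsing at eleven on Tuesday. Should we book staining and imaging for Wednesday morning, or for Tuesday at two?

Reply: With the Wednesday slot, you would be comparing groups only after both had had time to recover, and recovery can blur an initial difference. Gene expression work has this problem: some transcripts held back by a protein synthesis inhibitor later catch up, probably through stress signalling and lost feedback, and so appear unaffected.

Your lesions could narrow overnight, probably because dead cells are shed and live ones advance. That would raise both thresholds, and unequal narrowing could hide or exaggerate the calcium effect.

Please take Tuesday, keeping every well at the same delay within 2–4 hours. Experience elsewhere is mixed, and calcium could change the pace of death, so bring extra wells of both groups for staining at intervals through 24 hours.

Also, 300-µs pulses can blanket a fine cathode in gas and alter the field in ways your simulation won't capture. Fit and model a cathode about 1.2 mm wide, look for bubbles at your top voltage, and we will measure around the thin anode.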